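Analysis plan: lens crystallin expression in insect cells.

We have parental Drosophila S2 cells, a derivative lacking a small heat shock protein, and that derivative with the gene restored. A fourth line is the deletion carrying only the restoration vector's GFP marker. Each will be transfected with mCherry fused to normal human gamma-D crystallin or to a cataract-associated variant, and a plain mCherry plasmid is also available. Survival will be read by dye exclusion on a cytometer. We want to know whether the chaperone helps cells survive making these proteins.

A quick table of variant survival divided by mCherry survival could report that the chaperone does nothing when it is keeping cells alive. Cells short of folding capacity may die from making any protein in bulk. Their denominator then shrinks, which lifts their ratio towards one and conceals both the defect and its repair. We will therefore measure the cost of each control before dividing by it.

1. All four lines will receive four treatments in replicate: reagent without DNA, mCherry, normal crystallin and variant crystallin. The GFP-marked deletion needs its own full set, because a vector can change what cells tolerate.

2. We will record the viable fraction, V, at times including 48 hours. Transfected wells will be gated on mCherry, while reagent-only wells will receive only the other gates. We will also check the conclusions with identical gates throughout.

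3. We will inspect raw reagent-only values for unequal harm from the reagent.

4. The central calculation will be V(construct) / V(reagent only), within each line and for all three plasmids.

5. If mCherry scores near one in every line, we may use it as the denominator, since it better matches the transfected population. Otherwise, reagent-only wells will remain the denominator, with both control scores displayed beside the variant's.

6. We will separate the contributions using V(variant) / V(reagent) = [V(variant) / V(mCherry)] × [V(mCherry) / V(reagent)]. Wherever lines agree on the first factor, we will examine the second before calling them equivalent.

The reagent-normalised score represents the whole cost of delivery and expression. Control toxicity that vanishes when the gene is restored will suggest protection against general expression stress. A claim about the cataract mutation will require the variant to do worse than normal crystallin.

Evidence for selectively toxic controls is narrow and comes from mammalian fibroblasts. Step 4 will show whether it occurs in our fly cells.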